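Living material can have ample fuel and still be held back by some lesser ingredient. Today's reading offers an example. Isolated mouse muscle, stretched in buffer with glucose and amino acids, switches on growth signals without detectably making more protein. In complete medium it does both, possibly because of extra nutrients. An encouraging signal evidently needn't mean that anything is being built.

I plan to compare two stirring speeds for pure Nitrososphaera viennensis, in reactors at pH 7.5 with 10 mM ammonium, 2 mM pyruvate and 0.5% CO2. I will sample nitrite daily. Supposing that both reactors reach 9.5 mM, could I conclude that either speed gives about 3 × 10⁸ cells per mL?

I would again be supplying plenty of fuel and inferring production from activity, which can carry on after a shortage has halted production. Nitrite is my growth signal, and cell number is my protein synthesis. Unlike the muscle's missing ingredient, mine has a likely identity. Pyruvate is spent scavenging peroxide as ammonia is oxidized, so demand rises with ammonium even though the cells fix CO2.

So I couldn't conclude that. With this recipe, cells level off near 1.8 × 10⁸ per mL while nitrite climbs on, probably for want of pyruvate. I will supply at least one mole per two of ammonium, which means 5 mM, and compare the speeds by counting cells through to the end.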